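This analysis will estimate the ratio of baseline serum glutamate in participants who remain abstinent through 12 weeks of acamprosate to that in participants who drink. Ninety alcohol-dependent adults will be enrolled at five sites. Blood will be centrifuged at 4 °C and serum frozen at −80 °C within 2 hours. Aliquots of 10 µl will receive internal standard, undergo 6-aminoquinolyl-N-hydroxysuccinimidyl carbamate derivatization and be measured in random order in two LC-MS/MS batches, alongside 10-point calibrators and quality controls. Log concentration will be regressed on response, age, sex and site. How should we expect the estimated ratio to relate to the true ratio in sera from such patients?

A batch or site difference could distort the ratio only if it tracked response and went uncorrected. Random run order spreads both groups across the two batches, and calibrators and internal standard correct most analytical shifts, so any remainder mainly adds noise. Sites may differ in both sample handling and abstinence rates, but they share one processing protocol and the model includes site, so participants are effectively compared within sites. Any proportional measurement error common to both groups cancels. The exponentiated response coefficient, reported with its 95% confidence interval, should therefore estimate the true adjusted ratio of geometric mean serum glutamate without material bias, differing from it mainly through sampling error.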